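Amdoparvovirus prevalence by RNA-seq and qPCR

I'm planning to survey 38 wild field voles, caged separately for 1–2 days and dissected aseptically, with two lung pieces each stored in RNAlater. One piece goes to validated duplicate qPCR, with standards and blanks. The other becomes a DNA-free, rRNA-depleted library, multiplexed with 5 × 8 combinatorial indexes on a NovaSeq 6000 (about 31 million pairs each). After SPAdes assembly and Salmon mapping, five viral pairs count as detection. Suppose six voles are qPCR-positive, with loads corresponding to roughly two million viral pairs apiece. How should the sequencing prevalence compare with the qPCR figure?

I'll follow one viral RNA. Brief, separate caging and aseptic dissection give it little chance of reaching another vole's sample, and RNAlater preserves it. Once copied into an indexed fragment, though, it joins a pool containing leftover index primers. During amplification on the NovaSeq's patterned flow cell, it can acquire another index. With 38 of 40 combinations occupied, one swap almost always gives it another vole's valid identity.

At a rough hopping rate of 0.1 to 1%, each infected vole sends 2,000 to 20,000 pairs to about eleven libraries sharing an index. That is hundreds to thousands each, against a threshold of five. Six positives will probably touch most rows and many columns. Salmon will accept these authentic viral sequences, while the separate qPCR pieces never enter the pool.

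I therefore expect sequencing to call most or all voles positive, roughly 90% depending on layout, against the more credible qPCR figure of 6 in 38, or 16%. I would use unique dual indexes, remove free adapters and sequence blanks to set the threshold. For existing data, I would require counts well above each library's row and column background, with qPCR confirmation.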